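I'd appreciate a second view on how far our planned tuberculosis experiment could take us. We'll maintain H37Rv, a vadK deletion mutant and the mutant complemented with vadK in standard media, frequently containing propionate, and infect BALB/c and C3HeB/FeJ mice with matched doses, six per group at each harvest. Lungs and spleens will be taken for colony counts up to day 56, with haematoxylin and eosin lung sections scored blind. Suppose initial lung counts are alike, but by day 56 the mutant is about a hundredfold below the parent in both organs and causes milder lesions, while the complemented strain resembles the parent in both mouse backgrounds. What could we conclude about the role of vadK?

The main question is whether something other than the deletion could have weakened the mutant. H37Rv can spontaneously lose the cell wall lipid phthiocerol dimycocerosate (PDIM) in culture, and this can cause substantial attenuation. However, a complemented strain made from the mutant would inherit that defect, and restoring vadK would not repair it. For PDIM loss to explain the pattern, the mutant stock would have to have lost the lipid separately, or complementation would have to have picked a producer from a mixed population. Both are possible, but propionate reduces the growth advantage of PDIM-negative cells, making them less likely here. Together with the rescue, this leaves PDIM loss an improbable explanation. The same rescue argues against other background mutations and effects on neighbouring genes.

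Unequal delivery could also produce different final burdens, but matched doses and similar initial lung counts leave no room for a difference approaching a hundredfold. The deficit arises after the bacteria reach the lung.

The supported conclusion is that vadK is required for full virulence of H37Rv in mice, being needed to reach or maintain normal lung and spleen burdens by day 56 and to produce the usual degree of lung disease. Agreement between BALB/c and C3HeB/FeJ mice shows that the requirement holds in hosts with quite different susceptibility and lesion types.

The mechanism remains open. Milder lesions may simply follow from fewer bacteria, and lower spleen counts may reflect the smaller lung population or poorer growth in the spleen without a specific defect in dissemination. The intermediate harvests should help distinguish slower early growth from failure to persist once adaptive immunity develops.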